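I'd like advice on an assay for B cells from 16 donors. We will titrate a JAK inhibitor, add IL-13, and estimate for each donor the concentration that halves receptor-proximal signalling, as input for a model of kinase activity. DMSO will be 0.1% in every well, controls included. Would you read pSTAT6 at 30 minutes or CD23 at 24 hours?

Solvent effects come to mind first, but constant DMSO keeps them from shaping your curves. What made me pause was comparing people by an early marker, since such markers overpromise when the conclusion depends on further steps. A cleavage-resistant protein, for example, can look normal in abundance and location while the mouse resembles a knockout. In B cells, a donor-variable truncated IL-13Rα1 sustains pSTAT6 while blunting later responses, which is why functional rankings need CD23 induction over a parallel untreated culture.

Your model, however, asks about proximal signalling itself. No later step separates the measurement from the claim, and CD23 would introduce downstream variation that you aren't modelling.

Use pSTAT6. Preincubate with inhibitor, stimulate with 20 ng/mL IL-13 and fix at 30 minutes. Subtract the unstimulated signal, normalize to each donor's uninhibited response, and fit your curves as usual.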